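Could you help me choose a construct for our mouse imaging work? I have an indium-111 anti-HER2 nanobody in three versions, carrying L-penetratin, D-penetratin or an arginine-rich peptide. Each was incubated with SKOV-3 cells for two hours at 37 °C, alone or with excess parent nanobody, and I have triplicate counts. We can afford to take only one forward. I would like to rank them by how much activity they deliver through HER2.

Before ranking them, measure what the parent nanobody displaces from cells without HER2. A peptide-free competitor can reduce a conjugate's binding even on nominally receptor-negative cells. Since that effect may differ between peptides, ranking by total minus blocked counts could reward the construct with the most displaceable background.

1. Obtain a HER2 knockout of your SKOV-3 cells if possible. Test every construct on both lines, each with and without competitor. The blocked knockout wells are the essential addition, and the two stereoisomers each need their own. Keep cell amount, tracer and competitor concentrations, time and temperature the same.
2. Put the labeled parent nanobody through those four conditions too. Look for nearly complete blocking on SKOV-3 and very little knockout binding.
3. Use a cold acid wash to separate surface from internalized activity. Convert both to percentages of added activity per matched cell amount.
4. For each construct, calculate HER2-specific binding = (SKOV-3 total − SKOV-3 blocked) − (knockout total − knockout blocked). For independent means, its standard error is the square root of the sum of the four squared standard errors. Divide the estimate by SKOV-3 total for the specific fraction.
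5. Compare the blocked wells across lines. If SKOV-3 stays higher, competition may be incomplete or the backgrounds may differ. Titrate the competitor on both and treat the estimate as approximate.
6. Rank by corrected binding, with the specific fraction beside it to show how selective each construct is. Leave differences within the uncertainty unresolved.

Wherever the competitor leaves knockout binding unchanged, your ordinary subtraction stands. If you cannot get negative cells, you can rank only blockable binding, which is not a guaranteed minimum for HER2 delivery.

The evidence for this effect is narrow, and the correction is unvalidated. Confirm that your negative line lacks HER2, then let its wells show whether your constructs are affected.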